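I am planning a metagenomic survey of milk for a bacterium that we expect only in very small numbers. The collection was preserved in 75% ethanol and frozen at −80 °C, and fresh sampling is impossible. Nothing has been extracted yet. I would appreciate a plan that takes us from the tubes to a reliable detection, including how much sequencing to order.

Build the work around host depletion. With total extraction, usually fewer than one read in twenty is nonhost, and a rare organism may never appear. Your preservative is no reason to skip selective lysis, because ethanol-treated bacteria can keep enough DNA through the nuclease step to be enriched.

1. Begin with a pilot, as ethanol tolerance has little support beyond Brucella and HostZERO. Process divided samples with and without depletion. Include unspiked milk, milk spiked before preservation, and blanks for every kit.
2. For depletion, spin 4 mL of the thawed, mixed material at 16,000 × g. Remove the supernatant completely and add 200 µL of PBS.
3. Resuspend and follow HostZERO, finishing host removal before beating in a precooled mill at 50 Hz for 3 minutes.
4. If the DNA is under 2 ng/µL, put a fixed 50 µL into TruSeq Nano.
5. Classify with Kraken2 and check hits by BLAST. Compare any gain in Pseudomonadaceae or other common reagent contaminants with the blanks.
6. Continue with depletion if the target's share increases and stands clearly above background.

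To set depth in millions, divide the target reads you need by the pilot's reads per million.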